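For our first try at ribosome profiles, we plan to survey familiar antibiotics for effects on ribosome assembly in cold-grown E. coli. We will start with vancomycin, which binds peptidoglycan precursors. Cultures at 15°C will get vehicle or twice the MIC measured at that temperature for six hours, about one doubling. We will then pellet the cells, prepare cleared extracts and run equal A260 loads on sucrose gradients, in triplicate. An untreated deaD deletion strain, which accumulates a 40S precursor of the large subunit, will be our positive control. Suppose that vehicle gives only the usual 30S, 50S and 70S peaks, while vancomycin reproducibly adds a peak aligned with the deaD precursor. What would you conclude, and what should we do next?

Your result would show that vancomycin produces material sedimenting near 40S. Whether that is an unfinished subunit depends on what else could land there.

Vancomycin is normally excluded by the E. coli outer membrane, but cold is known to increase susceptibility and you measured the MIC at 15°C, so I do not doubt that it is acting. Cold itself strains assembly, but your vehicle profile lacks the peak. That control also argues against a generally faulty buffer, while equal loads and triplicates make a gradient accident unlikely.

The drug's target is harder to dismiss. You are blocking wall synthesis at twice the MIC for about a doubling, so your pellet may include leaky and dying cells. Their ribosomes can lose magnesium and meet RNase I, which I know to be largely periplasmic in E. coli. A mature 50S subunit that is nicked, loosened or stripped of proteins can sediment more slowly, plausibly at 40S. Vehicle cells stay intact until extraction in protective buffer, so they would escape this damage. It could be entirely reproducible, and the deaD control shows only where a precursor runs, without identifying other material at that position.

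An indirect assembly defect from envelope stress remains possible. The two explanations differ, though, in the age of the RNA. Stalled assembly should trap mainly RNA made after drug addition, whereas breakdown should also draw on the old ribosomes, which after at most one doubling still make up roughly half or more of the total.

I think damage is the likelier explanation, though it is unproven, and I would not yet conclude that vancomycin affects assembly. Before extending the survey, repeat this comparison with RNA labeled by age. Give carbon-14 uracil, chase until it resides in mature ribosomes, then add tritiated uracil with the drug. Label the untreated deaD strain on the same schedule. If the vancomycin peak carries old label in a proportion similar to the mature subunits, treat it as breakdown. If it is strongly enriched for new label, like the deaD peak, you have an assembly effect worth pursuing.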